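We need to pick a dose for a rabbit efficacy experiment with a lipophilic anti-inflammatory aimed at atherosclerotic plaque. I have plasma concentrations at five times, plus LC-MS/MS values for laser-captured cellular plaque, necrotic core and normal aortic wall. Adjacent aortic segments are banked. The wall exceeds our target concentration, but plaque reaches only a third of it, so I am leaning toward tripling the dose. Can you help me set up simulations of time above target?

Check the plaque shortfall before building a dose on it. Laser capture may recover a smaller share of drug from plaque than from wall, which standards spiked at extraction would not show. A simulation would treat that loss as poor penetration and overstate the dose.

Peel cellular plaque from the banked segments, trim off the wall, and assay homogenates of both tissues for the same rabbits and times. Then fit both sample types together for each tissue:

dC/dt = k × (R × Cplasma − C)

Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Predict homogenates as C and captured samples as f × C, estimating a separate recovery factor f for each tissue. Systematic disagreement over time would suggest that a constant f is inadequate.

Simulate time above target from C, including the uncertainty in f. For the core, borrow the cellular plaque factor and declare that untested assumption. Rerun with other plausible factors, and if the chosen dose changes, report a range.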